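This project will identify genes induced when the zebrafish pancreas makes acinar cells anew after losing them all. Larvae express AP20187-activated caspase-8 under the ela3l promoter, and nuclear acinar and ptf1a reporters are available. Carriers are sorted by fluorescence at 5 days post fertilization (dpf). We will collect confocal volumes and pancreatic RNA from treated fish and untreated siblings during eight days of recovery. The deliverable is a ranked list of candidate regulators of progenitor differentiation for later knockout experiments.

Build the ranking from larvae given 5 µM AP20187 at 7–9 dpf, after developmental proliferation has subsided. Dosing on the sorting day would spare roughly a twentieth of the tissue, so genes involved in remnant expansion could be mistaken for progenitor regulators. Day 8 volume cannot expose this problem, because either schedule gives similar recovery by then.

Each cohort must pass these checks before sequencing.

1. Collect larvae 0, 2, 4, 6 and 8 days after washout, each following 48 hours of EdU.
2. Divide treated acinar volume by age-matched control volume. Assess loss on days 2–4, allowing time for clearance.
3. Require virtually no acinar nuclei, and confirm depletion by ela3l and trypsin qPCR.
4. If EdU-positive acinar cells are common through day 4, repeat with a later start.

Rank genes by their change relative to age-matched controls, separately for the expected four-day pause and the acceleration on days 6–8. A few ptf1a-positive, ela3l-negative cells in the pancreatic head probably supply the recovery, but assigning candidates to that lineage will require permanent tracing.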